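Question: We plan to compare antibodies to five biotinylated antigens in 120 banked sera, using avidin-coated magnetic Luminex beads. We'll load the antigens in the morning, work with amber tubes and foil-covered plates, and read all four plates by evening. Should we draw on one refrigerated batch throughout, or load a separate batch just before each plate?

Best answer: Most people would worry about bleaching the bead dyes, but your amber tubes and foil take care of that.

A subtler concern is that a finished preparation will sit waiting, and its chemistry may carry on meanwhile. In DNA work, for instance, a polymerase left in a cooled reaction can extend spare primers into unwanted duplexes. With beads, the changeable component is probably the attached protein. Less stable antigens, particularly biotinylated ones, can give rising or falling signals, making early and late sera seem different. That is why long studies freeze single-use aliquots at −80°C immediately after coupling.

This drift, however, develops over weeks of refrigeration, and your last plate will be read within hours of loading. Separate preparations would only add batch differences to your comparison. Make one batch, keep it dark at 4°C in the usual storage buffer, and resuspend it before dispensing each plate with your normal controls.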